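Topology programs are meant to tell us how often a protein crosses a membrane. Some score well on mixed test sets and then do badly within one family. Nobody knows exactly why, although related sequences may keep triggering one flaw.

Or take cholesterol leaving macrophages. Experience with human serum says that the transporter ABCA1 handles a large share. With mouse serum it handles perhaps a tenth, possibly because its favoured acceptor is scarcer. Both expectations travelled beyond the cases that set them.

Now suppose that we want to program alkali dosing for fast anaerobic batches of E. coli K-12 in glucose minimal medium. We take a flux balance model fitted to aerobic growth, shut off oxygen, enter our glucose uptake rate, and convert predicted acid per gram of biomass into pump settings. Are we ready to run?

Our traveller is ATP maintenance, with aerobic cultures as the test set and fermenters as the unfamiliar family. If the charge is too high, the model makes too much acid per gram, and we overdose the alkali.

You couldn't deduce the size, so learn it: about 70 mmol ATP/gDW/h in fast aerobic growth, against a nearly constant 20 anaerobically. Swap out the aerobic values, starting with growth-associated maintenance near zero and non-growth-associated maintenance near 20. Because results elsewhere are mixed, check predicted acetate and formate against a pilot batch before setting the pump.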